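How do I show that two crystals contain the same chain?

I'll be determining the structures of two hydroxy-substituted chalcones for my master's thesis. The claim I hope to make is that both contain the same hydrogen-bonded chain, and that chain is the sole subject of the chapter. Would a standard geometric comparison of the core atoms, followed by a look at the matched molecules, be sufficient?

Yes. Extra checks matter when you claim that entire crystals are isostructural, because XPac can build a 3-D match from alternate molecules, and Mercury's 15-molecule cluster can miss how double layers of long molecules stack. Your claim concerns one chain, which can be shared however its neighbours are arranged.

Run XPac with its defaults on corresponding core atoms, and view the match to confirm that it covers the whole hydrogen-bonded motif. You don't need a complete overlay of 20 or 30 molecules. If the whole motif matches, report the shared chain.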